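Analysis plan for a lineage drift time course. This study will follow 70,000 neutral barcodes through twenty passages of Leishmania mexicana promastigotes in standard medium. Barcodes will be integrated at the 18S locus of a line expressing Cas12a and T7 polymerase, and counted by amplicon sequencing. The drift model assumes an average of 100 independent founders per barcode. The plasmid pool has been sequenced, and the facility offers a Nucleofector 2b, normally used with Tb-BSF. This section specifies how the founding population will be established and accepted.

Founders will be generated by combining Cas12a cutting with the Lonza Basic Parasite Nucleofector kit, at 10⁸ cells per cuvette. Tb-BSF is roughly 20-fold less efficient and, at routine loads, would require a thousand or more cuvettes.

Assuming 1% efficiency, 70,000 × 100 ÷ (10⁸ × 0.01) gives seven cuvettes, and fourteen will be ordered. Because independent confirmation of this rate is limited, a single-cuvette pilot will fix the final number.

Cells washed in Tb-BSF will be suspended in 100 µL of kit reagent. They will receive 10 µg of linearized donor and 10 µg of validated crRNA template, heat-sterilized in 20 µL of water, followed by one X-001 pulse in a kit cuvette. Recovery will use 20–50 mL, with continued Cas12a selection and donor selection from six hours.

Pilot and pool will undergo limiting dilution before appreciable growth, with efficiency defined as −ln(proportion of empty wells) per input cell in each well. Acceptance requires seven million founders and barcode representation consistent with the plasmid pool. Passages, made at 10⁷/mL, will each exceed seven million viable transfectants.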